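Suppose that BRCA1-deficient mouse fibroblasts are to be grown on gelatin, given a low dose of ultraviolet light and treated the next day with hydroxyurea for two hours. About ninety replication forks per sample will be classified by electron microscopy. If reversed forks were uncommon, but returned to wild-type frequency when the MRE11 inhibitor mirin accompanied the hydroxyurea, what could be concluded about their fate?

The evidence would consist of sensitivity to a single agent. Agents often disturb neighboring processes, whose effects are then mistaken for those of the intended one. Thus vessel dilation lost after capsaicin may be ascribed to silenced sensory nerves, although the treatment can also suppress the vessel's own nitric oxide.

For these fibroblasts, the intended process is degradation, and its neighbor is repriming, which leaves gaps in place of reversal. The earlier irradiation may have increased it. Reading the rescue as protection could then exaggerate both the formation and the loss of reversed forks.

Conclude only that reversal frequency is mirin-sensitive. After cisplatin pre-dosing, mirin suppresses detectable gaps and may channel repriming forks into reversal, so rescue need not mean degradation. Whether this extends to irradiated fibroblasts needs checking. Measure degradation by DNA fibers under identical treatments, and score reversal and internal gaps without mirin in matched BRCA1-proficient cells, with and without irradiation. Shortened tracts that mirin rescues would support degradation. Intact tracts, together with extra gaps and less reversal in the irradiated proficient cells, would indicate that few reversed forks formed.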